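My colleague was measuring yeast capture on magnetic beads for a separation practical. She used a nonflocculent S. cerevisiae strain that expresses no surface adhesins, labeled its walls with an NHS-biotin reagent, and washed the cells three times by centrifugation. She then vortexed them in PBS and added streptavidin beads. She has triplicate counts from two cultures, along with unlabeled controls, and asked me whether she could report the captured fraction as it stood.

The attachment here comes from biotin coupled chemically to the wall of a strain without adhesins. That determines whether her spins matter. Pelleting is a concern when binding depends on a force-activated protein such as Als5p and the goal is to describe cells as they were in culture. In that case, even one spin with gentle resuspension can inflate binding, and cells should be assayed directly in buffered growth medium. Her cells have no such protein to activate, and centrifugation does not switch biotin into a stickier state.

Her usual preparation is therefore right. The washes are also necessary, because leftover free biotin would occupy the streptavidin and reduce capture. Vortexing helps by dispersing the pellet into an even suspension.

I recommended that she keep the ordinary procedure for the class:

1. Wash the cells into PBS before labeling, since amines in growth medium consume the reagent.
2. Label and quench according to the supplier's instructions, then wash three times by centrifugation.
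3. Resuspend in PBS, vortex, and check under the microscope that clumps have dispersed.
4. Measure density and put the same number of cells into each tube.
5. Add a fixed quantity of beads, and mix every tube at the same speed for the same time.
6. Collect the beads on a magnet, save the supernatant, wash once, and pool that wash with the supernatant.
7. Count the pooled free cells and calculate the captured fraction as (input cells − free cells) / input cells.
8. Process unlabeled cells identically and subtract their apparent capture, which accounts for nonspecific sticking and losses to the tube.

She can report her existing measurements, giving the background-corrected mean and spread for each culture together with the bead quantity and mixing time. There is no reason to regrow the cells or add an uncentrifuged comparison.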